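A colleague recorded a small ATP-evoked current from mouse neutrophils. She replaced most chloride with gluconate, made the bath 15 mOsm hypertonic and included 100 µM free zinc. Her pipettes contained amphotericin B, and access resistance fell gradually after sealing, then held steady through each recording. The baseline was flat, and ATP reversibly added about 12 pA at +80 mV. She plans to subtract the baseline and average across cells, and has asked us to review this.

Go ahead with the subtraction and averaging as planned. Gluconate and a slightly hypertonic bath fall short when the patch is ruptured, because dialysis activates the neutrophil's swelling-activated anion current even without swelling, and gluconate carries some of it. Small currents recorded that way call for a blocker such as NPPB. Here, however, access came through amphotericin pores, and that anion current stays essentially absent in perforated patch. Her steady access and flat baseline fit an intact patch. Adding a blocker would only risk side effects on the ATP response.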